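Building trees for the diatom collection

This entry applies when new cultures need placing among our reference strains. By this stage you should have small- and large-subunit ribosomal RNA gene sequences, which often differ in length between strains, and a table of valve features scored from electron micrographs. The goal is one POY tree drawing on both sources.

Fix structurally homologous sites before searching, and reserve direct optimization for ambiguous regions.

1. Align against secondary-structure models and look for compensatory changes, because preserved pairing supports homology independently of valve shape.

2. Import trustworthy columns as prealigned, using equal costs and gaps as a fifth state. This is the essential step. Wholly unaligned genes can be rearranged to echo the valve data, burying conflict even when nothing is upweighted.

3. Enter uncertain regions individually without alignment. Keep a variable stem tip with its loop, because they can exchange bases.

4. Assign non-homologous helices to different fragments to prevent false matches. Record helix presence as a single character, and omit nucleotides of unmatched novel helices, which have nothing to align with.

5. Include valve features at weight one and search jointly, so that all changes count alike.

6. Compare with trees from fixed sites, all sequences, and valves alone, investigating any strong molecular clade that disappears. The protocol's benefit is not established for diatoms, and folding errors get locked in.

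Skip this procedure if lengths are uniform or no reliable structural model exists.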